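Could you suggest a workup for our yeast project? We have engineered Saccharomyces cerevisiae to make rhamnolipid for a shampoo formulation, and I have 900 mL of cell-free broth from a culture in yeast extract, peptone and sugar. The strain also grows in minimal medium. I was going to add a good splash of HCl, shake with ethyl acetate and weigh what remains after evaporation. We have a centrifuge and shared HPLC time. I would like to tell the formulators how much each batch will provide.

Replace the splash of acid with a measured pH, and choose that pH before committing the batch. Too much acid, like too little, encourages an interphase, a band between the liquids that can withstand centrifuging. It seems to be protein and peptide holding on to product. The water may be stripped almost bare while only half, or less, arrives in your solvent.

Here is my plan.

1. Start a minimal-medium culture now. Peptone and yeast extract promote interphases even in acid, so pH adjustment alone may not rescue your current broth.
2. Reserve some untreated supernatant for HPLC.
3. Set up three 25 mL portions at each of pH 2, 3, 4 and 5. Use HCl and a meter, and come back up with NaOH if you go too far. I would expect about 3 to work in minimal medium, but that comes from limited experience with Pseudomonas putida.
4. Give each portion 5 mL of ethyl acetate, then shake for half an hour at room temperature and roughly 250 rpm.
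5. Spin the tubes, note how thick the band is, and write down both liquid volumes. Some solvent will have dissolved, so do not assume you still have 5 mL.
6. Pipette off the clear top layer and keep the band.
7. Run the untreated sample and both layers on the HPLC. Multiply concentration by volume for the masses at the start (S), in the water (A) and in the solvent (O). Your recovery is O/S, and (S − A − O)/S estimates the share caught in the band.
8. Process the remainder at the pH with the greatest recovery and sharpest boundary. If all are poor, repeat the screen on the minimal-medium culture.

Extracting depleted water again will not retrieve the missing material. Washing the band with fresh solvent might, although that is untested, so assay the wash. Quote the formulators O per litre of broth extracted.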